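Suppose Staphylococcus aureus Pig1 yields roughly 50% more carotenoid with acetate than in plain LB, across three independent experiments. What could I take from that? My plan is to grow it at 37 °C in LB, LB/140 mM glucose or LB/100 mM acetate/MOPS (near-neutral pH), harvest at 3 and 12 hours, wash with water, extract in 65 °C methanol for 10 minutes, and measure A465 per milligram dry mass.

I first wonder whether the assay suits these cells. Warm methanol extraction is routine for pigmented S. aureus, and it relies on extractable membrane carotenoids dominating absorbance near 465 nm. Pig1 fits that description, and washing removes coloured broth and salts that would inflate dry mass. Acetate could alter extraction, but plain LB cells would have to retain about a third of their pigment to explain the difference. That seems unlikely, and the pellets would remain yellow.

Could MOPS be responsible? It is not an appreciable nutrient or a carotenoid precursor, so I doubt it directly adds 50%. It does limit the alkaline drift of LB, and the additions raise osmolarity. However, S. aureus tolerates such modest osmotic changes well, and alkaline stress tends to activate SigB, which drives pigment synthesis, so buffering is not an obvious route to more pigment. An LB/MOPS culture with matched sodium would check this cheaply.

I would take the result as a real increase of about half in carotenoid per unit biomass at that harvest time, most likely caused by acetate. It would fit acetate supplying acetyl-CoA to the mevalonate pathway, although it would not distinguish precursor supply from regulation or show that acetate carbon enters the pigment.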